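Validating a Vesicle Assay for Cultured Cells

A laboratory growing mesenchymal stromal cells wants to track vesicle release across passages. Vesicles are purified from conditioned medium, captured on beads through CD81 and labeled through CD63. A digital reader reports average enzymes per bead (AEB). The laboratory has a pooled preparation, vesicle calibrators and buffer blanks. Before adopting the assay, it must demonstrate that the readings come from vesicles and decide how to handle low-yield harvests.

Detergent lysis seems a natural test, but a two-marker sandwich does not require an intact vesicle. Any scrap of membrane displaying both proteins can be counted. Tween-20 at up to 15% can increase signal as much as roughly threefold, probably by multiplying such scraps. The better-supported negative control is about 20 minutes of sonication alone, which is thought to leave few pieces with both markers. Brief sonication is unreliable.

**Establishing the control.** Prepare identical aliquots from the pool, adding no detergent. Sonicate with cooling, and on first using an instrument, cover 0, 5, 10, 20 and 30 minutes. Measure equal inputs together with a blank, then compute:

Remaining fraction = (treated AEB − blank AEB)/(untreated AEB − blank AEB)

Select the earliest time at which this fraction reaches a plateau near zero. Where single-protein assays are available, verify that each antigen remains detectable, since destroying epitopes would also silence the sandwich.

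**Measuring weak samples.** The detergent gain can improve sensitivity. Test Tween-20 across 0 to 15%; more may bring no benefit. Leave headroom by placing untreated material within the quantifiable range but under about 20% of its ceiling. Measure treated material both at that input and after an additional three- to fourfold dilution. Detergent-matched blanks and recombinant protein curves show whether the chemistry itself has shifted. Vesicle calibrators must be processed exactly like the harvests, or the gain will be mistaken for higher yield.

**Limits.** Tween-20 can also raise a luminal protein's reading severalfold by exposing it, so disruption is no negative control for single-protein assays. The surface-marker guidance rests on limited work with purified plasma vesicles, and the fragments have not been observed directly. Repeat both series for each new source or antibody pair. Nothing here predicts the behavior of stronger detergents such as Triton X-100.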